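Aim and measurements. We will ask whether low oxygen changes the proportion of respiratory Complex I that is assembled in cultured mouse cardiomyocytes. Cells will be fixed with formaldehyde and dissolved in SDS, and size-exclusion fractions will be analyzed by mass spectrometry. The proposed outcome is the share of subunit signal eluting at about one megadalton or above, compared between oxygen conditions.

This outcome requires Complex I to survive preparation. In U2OS cells given 6% formaldehyde for 30 minutes, its proteins are largely monomeric in SDS, so late elution cannot be equated with disassembly. Cardiomyocytes need their own check. We will first immunoblot fixed and unfixed control lysates for NDUFS3, leaving crosslinks unreversed, and look for a shift to high mass. Tubulin and GAPDH will not count as evidence of survival. Unless most of the NDUFS3 shifts, we will compare oxygen conditions by native separation in a mild detergent.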